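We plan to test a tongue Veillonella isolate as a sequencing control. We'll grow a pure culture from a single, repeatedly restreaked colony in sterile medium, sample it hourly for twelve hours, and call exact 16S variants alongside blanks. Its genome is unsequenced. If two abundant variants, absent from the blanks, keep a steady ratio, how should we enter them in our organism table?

In a tongue swab, I wouldn't infer one source from two signals keeping step. Different bacteria may track each other, perhaps through a common habitat or mutual dependence, and combining them would drop a real organism. There you would need taxonomy and genome searches to decide.

That confusion requires a second organism, however, and your culture descends from one purified colony. Bacteria commonly carry several 16S copies that differ slightly, and a clone passes them on in fixed proportion over so short a run. A steady pair is just what that produces.

Merge them in the ordinary way. Sum the two counts at each time point, enter them as one organism, and list both sequences under the isolate's name. You don't need its genome for this.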